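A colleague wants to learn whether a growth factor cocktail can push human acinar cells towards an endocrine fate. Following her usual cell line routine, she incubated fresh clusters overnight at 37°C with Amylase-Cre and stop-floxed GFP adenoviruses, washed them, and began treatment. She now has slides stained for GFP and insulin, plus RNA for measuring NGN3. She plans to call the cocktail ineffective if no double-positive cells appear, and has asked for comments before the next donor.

A negative answer would be weak, because her infection conditions probably left few cells traceable. Acinar cells begin abandoning their identity at body temperature, so the promoter needed for Cre was fading during delivery. Rare conversions could easily go unseen among the unlabelled majority.

With the next donor, she should move the overnight incubation to 4°C, which maintains differentiation while permitting adenoviral transduction. Freshly washed clusters should receive both viruses, each at MOI 100, in cold medium without serum. The following morning she should wash them and begin 37°C culture in 5% fetal bovine serum. About five days later, something approaching three cells in ten should show GFP. As the supporting evidence is modest, a portion infected her old way would be a worthwhile check.

She should confirm early that the label is acinar, then express conversion as cells positive for both insulin and GFP divided by all GFP-positive cells.

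Treated and untreated cultures must also share the same cold history. Several days of chilling can raise NGN3 transcripts severalfold and damage contaminating islets, and either change could be mistaken for an effect of the cocktail.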